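A crude cyanobacterial extract can stop consuming hydrogen within about half an hour, even in an oxygen-free chamber. Small inhibitors or traces of oxygen probably accompany its hydrogenase enzyme, and desalting helps it run faster and longer. A feeble reading from any unpurified mixture may reflect its other ingredients.

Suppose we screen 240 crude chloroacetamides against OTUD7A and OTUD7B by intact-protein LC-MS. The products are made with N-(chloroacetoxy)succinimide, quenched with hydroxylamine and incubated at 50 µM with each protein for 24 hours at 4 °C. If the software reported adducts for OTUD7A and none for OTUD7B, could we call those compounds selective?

These mixtures are also unpurified, and their other ingredients can weaken the reading. Hydroxylamine corresponds to the extract's suspected inhibitors: it causes loss of OTUD7B signal, probably through destabilisation, while sparing its close homologue OTUD7A. Unreadable spectra could thus pass for selectivity. Since we add this ingredient ourselves, we can simply withhold it.

1. Incubate each protein under assay conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures. Compare absolute signal.
2. Screen sensitive proteins unquenched, provided their unquenched blank stays mostly unmodified.
3. Measure background in reagent-only wells, where each chloroacetylation adds about 76 Da.
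4. Exclude compounds that label repeatedly, and rank only within one protein and quench condition.
5. Confirm hits as purified compounds, and test selectivity separately.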